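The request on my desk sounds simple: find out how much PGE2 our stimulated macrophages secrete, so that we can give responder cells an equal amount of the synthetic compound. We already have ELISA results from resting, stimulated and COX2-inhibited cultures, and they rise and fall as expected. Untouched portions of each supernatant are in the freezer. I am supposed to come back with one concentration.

What do those results establish? I believe the direction of change, but the antibody might be adding related prostaglandins to the total. The inhibitor can't reassure me, because it removes those too.

For an equal dose, I need liquid chromatography with tandem mass spectrometry. I'll put 2.5 ng of PGE2-d4 into each 1 mL sample first, then extract the lipids and have them run on C18. PGD2 gives the same mass transition as PGE2, so I must see authentic standards resolve before trusting any peak. I'll read the PGE2/PGE2-d4 area ratio against calibrators from that run, divide the nanograms by the original volume, and convert at 2.84 nM per ng/mL.

Reports of ELISA inflation conflict, and cross-reactivity is only the probable explanation. I'll therefore calculate our own ELISA-to-mass-spectrometry ratios. Values around one would justify the kit for these cells under this treatment.

If I can't get instrument time, I'll report immunoreactive prostaglandins as a likely upper estimate and propose threefold dilutions spanning about a hundredfold below it. I won't describe any of those doses as matched.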